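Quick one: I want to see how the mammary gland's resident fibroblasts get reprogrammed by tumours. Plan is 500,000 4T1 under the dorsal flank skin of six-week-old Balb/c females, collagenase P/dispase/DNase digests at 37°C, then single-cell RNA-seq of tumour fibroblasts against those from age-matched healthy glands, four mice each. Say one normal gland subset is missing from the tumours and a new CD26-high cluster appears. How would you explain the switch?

Before explaining a switch, consider where the tumour's fibroblasts came from. A tumour under the dorsal flank skin recruits mainly from local dermis, fascia and subcutaneous fat. The mammary origin of 4T1 cells doesn't make their stroma mammary, so your comparison changes both tumour exposure and starting tissue.

That difference is large enough to produce both findings. A gland-specific subset would be missing because it was never at the injection site, and CD26 is already expressed by substantial populations of normal skin and fascial fibroblasts. It also occurs in mammary fibroblasts, so it cannot establish origin. A tumour could reach the edge of a fat pad, but you can't assume that supplies most of its stroma.

I wouldn't call this reprogramming of gland fibroblasts. The likeliest reading is that you sampled different resident populations, with the CD26-high cluster representing local flank fibroblasts, probably further altered by the tumour. This design can't separate those contributions.

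Inject 4T1 into the fourth mammary fat pad and compare with sham-injected glands, keeping the digestion identical. If you already have the flank data, add healthy flank skin and fascia as its baseline. Showing that one subset actually converts, rather than being replaced, would then require lineage tracing.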